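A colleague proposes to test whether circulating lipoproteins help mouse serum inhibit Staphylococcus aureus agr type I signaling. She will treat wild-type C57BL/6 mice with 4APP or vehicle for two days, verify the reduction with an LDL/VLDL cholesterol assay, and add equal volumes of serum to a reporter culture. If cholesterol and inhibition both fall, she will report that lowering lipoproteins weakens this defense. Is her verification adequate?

Yes, cholesterol is a suitable check for this experiment. It becomes misleading when the claim concerns oxidized LDL in particular. In wild-type C57BL/6 mice, 4APP removes about half the LDL/VLDL cholesterol, but the LDL recovered from them bears nearly twice the oxidation per unit of protein, so the calculated amount of oxidized LDL seems to change little. Serum inhibition of agr type III signaling, an imperfect readout of the oxidized form, survives the treatment. A project on that activity would need oxidized LDL compared per volume of plasma.

Her reporter, however, measures type I signaling, which native and oxidized LDL inhibit equally. A shift in how oxidized the remaining particles are does not make up for having fewer of them, and lowering LDL alone does weaken this defense. The variable that matters is the overall lipoprotein level, which her assay follows.

She should compare both cholesterol and reporter inhibition between the drug and vehicle groups, keeping serum volumes matched as proposed. No oxidation assay is needed for her conclusion. Approve the plan as written.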